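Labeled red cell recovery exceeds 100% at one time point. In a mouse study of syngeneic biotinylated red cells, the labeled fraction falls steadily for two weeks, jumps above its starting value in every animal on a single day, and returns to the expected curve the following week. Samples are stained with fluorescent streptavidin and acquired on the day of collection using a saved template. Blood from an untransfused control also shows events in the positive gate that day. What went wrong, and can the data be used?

This is almost certainly a staining or acquisition artifact on that day. Transfused cells cannot multiply, and positives in untransfused blood show that the gate was counting something else.

The likeliest cause is that the negative population shifted into the saved gate, through changed detector settings, excess streptavidin or poor washing. Overlay that day's control on those from neighboring dates and check the voltages stored in the files. A shift of the whole negative peak supports this explanation. A normal peak with scattered bright events suggests streptavidin aggregates, while a distinct population matching the labeled cells suggests carryover or contamination. Plotting fluorescence against time will expose a fluidics disturbance.

The data are usable if the true positives remain clearly separated. Regate singlet red cells against that day's control, apply the same rule to every date, and report the adjustment. If the populations overlap or samples were contaminated, exclude that day for all animals, citing the failed control, and fit the remaining points. Simply subtracting the control percentage is unreliable because background may differ between tubes. One missing point should barely affect the lifespan estimate.

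In future, spin the streptavidin before use, keep cell numbers and washes constant, and run QC beads and the untransfused control first, while there is still blood to restain.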